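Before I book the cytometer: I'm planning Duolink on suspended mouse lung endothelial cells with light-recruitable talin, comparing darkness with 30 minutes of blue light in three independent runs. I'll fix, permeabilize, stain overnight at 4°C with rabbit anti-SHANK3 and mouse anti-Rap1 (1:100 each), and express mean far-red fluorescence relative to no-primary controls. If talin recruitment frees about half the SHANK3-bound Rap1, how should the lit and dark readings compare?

I'm thinking first about what Duolink needs from a sample. It was developed largely on fixed cells and sections on slides, and relies on proteins staying in place, reagents reaching them, and amplified DNA remaining where it formed. Fixed, permeabilized cells in suspension meet those requirements. The cytometer sums fluorescence instead of counting spots, and far-red is well separated from the GFP or mCherry tags such constructs usually carry.

A mouse primary on mouse material makes me pause, because the anti-mouse probe can recognize endogenous immunoglobulin. That matters in tissue containing blood and plasma cells, but cultured endothelial cells make no IgG and should carry very little. I'd dismiss it here.

Then I wonder about off-target binding, which no-primary controls cannot reveal. To conceal the change, it would have to supply most of the signal. Yet a product requires both antibodies within roughly 40 nm, which filters out much stray binding, and endothelial cells express both targets. Some incidental proximity is likely, but it should be similar in light and dark. If it supplied a third of the antibody-dependent signal, halving the true complexes would still lower that signal by a third. Nothing given suggests that it dominates, although SHANK3 knockdown would measure it if I needed an exact fraction released.

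So I'd book the cytometer and expect the lit cells to read lower than the dark ones, with both above the no-primary controls. The signal above background should move towards half, perhaps to roughly 50–75% of the dark value. The raw ratio will fall less: a dark reading five times control would become three times control with a perfect halving. I'd fix promptly at the end of illumination, since recruitment reverses within minutes, and protect the dark samples from blue light until fixed.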